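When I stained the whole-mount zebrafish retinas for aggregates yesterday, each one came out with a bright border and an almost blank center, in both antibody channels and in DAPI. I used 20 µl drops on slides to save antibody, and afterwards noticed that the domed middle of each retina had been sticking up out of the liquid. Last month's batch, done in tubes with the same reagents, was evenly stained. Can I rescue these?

Possibly, and it's worth one attempt. The centers almost certainly sat above the liquid, so they missed the reagents and may have dried. DAPI failing too fits this, since it normally penetrates easily.

Soak off any coverslips in PBS, move the retinas into tubes, and wash for a few hours in PBS with 0.5% Triton. As a quick test, put one in 1 µg/ml DAPI for an hour. If the central nuclei appear in normal layers, reblock the batch for an hour and repeat the primaries for one to two nights at 4 °C with gentle rocking, then the secondaries as you did last month. Use at least 100 to 200 µl and check that everything stays submerged.

If the centers remain blank, or look shrunken or glassy, drying has damaged them and you should start with fresh retinas. Even rescued ones need caution, because dried tissue can bind antibody nonspecifically and mimic aggregates, and the borders will have been stained twice. Compare them with a restained aggregate-negative retina if you have one, and use a fresh batch for quantification.

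To save antibody next time, pool several retinas from the same group in 50 to 100 µl in a capped PCR tube, and make four radial cuts so that they lie flat when mounted.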